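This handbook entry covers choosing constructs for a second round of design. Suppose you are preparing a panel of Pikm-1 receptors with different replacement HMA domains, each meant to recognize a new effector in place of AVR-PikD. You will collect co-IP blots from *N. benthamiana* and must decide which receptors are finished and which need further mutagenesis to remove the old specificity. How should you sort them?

1. **Add a domainless receptor to the first batch.** Join CC directly to NB-LRR. AVR-PikD associates with this construct, so mutating a replacement domain to erase its band may be wasted work.
2. **Compare baits at matched inputs.** Test both effectors with wild type, chimeras, deletion and an unrelated bait bearing the same tag, which reveals background. Above background, equal chimera and deletion bands show that the shared regions suffice. Extra chimera signal points to the inserted domain or poor folding of the deletion.
3. **Sort by cell death with the helper.** Read this beside purified-domain binding. The OsHIPP43 chimera keeps its AVR-PikD band without activation or detectable binding to the purified domain, so blots alone would misclassify it. Check each other replacement individually.
4. **Control the response.** Verify that AVR-PikD activates the wild type, and infiltrate every chimera and helper without effector. Pair the OsHIPP43 chimera with Pikp-2, because it is autoactive with Pikm-2.
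5. **Assign the next task.** Redesign receptors that still respond to AVR-PikD or miss their new target. Send those responding solely to the new target for resistance testing, regardless of the old band.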